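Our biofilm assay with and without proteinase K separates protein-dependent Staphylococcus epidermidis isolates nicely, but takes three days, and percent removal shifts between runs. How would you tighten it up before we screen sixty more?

I'd first standardise the inoculum and washing, the likeliest sources of drift. Adjust overnight cultures to OD600 0.05 in one batch of TSB with 1% glucose, grow for 24 hours in one plate type, and fill edge wells with medium. Wash gently with a multichannel at fixed speed.

Use single-use proteinase K aliquots at 100 µg/mL for two hours at 37°C, alongside buffer-only wells, in triplicate. Include a protein-dependent and a polysaccharide-dependent isolate on every plate. Report blank-corrected crystal violet absorbances alongside percent removal, and exclude weak biofilms, whose percentages swing wildly.

Adding enzyme at inoculation saves little time and measures prevention instead, so I'd stagger batches on consecutive days. Check six known isolates over three runs first, then screen all sixty twice, repeating borderline ones.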